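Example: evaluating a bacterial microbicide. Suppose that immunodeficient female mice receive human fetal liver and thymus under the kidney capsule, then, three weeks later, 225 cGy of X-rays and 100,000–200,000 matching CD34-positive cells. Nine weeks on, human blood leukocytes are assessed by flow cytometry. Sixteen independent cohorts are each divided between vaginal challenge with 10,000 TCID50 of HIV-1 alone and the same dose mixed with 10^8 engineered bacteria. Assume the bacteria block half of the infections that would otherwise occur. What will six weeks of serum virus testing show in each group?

We can start with whether the mice have enough target cells. At challenge, the thymic implant has had about twelve weeks to grow, and the infused stem cells about nine. The 225 cGy dose will deplete thymocytes in the implant, but the stroma should survive and be repopulated. T-cell output takes roughly two to three months, so we are towards the early end of the usual window, with reconstitution continuing during follow-up.

Could poorly engrafted cohorts look protected? They could, since blood counts only approximate vaginal target cells. However, flow cytometry will reveal outright failures, and every cohort contributes to both arms. If a quarter of the mice were unsusceptible, an 80% control infection rate would become 60%, and the treated rate would go from 40% to 30%. We would lose precision but keep the ratio. Most of the sixteen cohorts would have to fail to obscure the effect, which is unlikely with this established method.

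Now we compare doses. We have 10^4 tissue-culture infectious units against 10^8 bacteria. Even allowing roughly a thousand particles per unit, the bacteria outnumber the virions. The mucosa admits only a few founding infections, so the challenge should infect most controls without necessarily infecting all. The bacteria may clear within days, but the inoculum's opportunity lasts mainly hours. Once established, virus typically becomes detectable in one to three weeks, well inside our six weeks.

We should therefore see most controls turn positive, roughly 60–80% as a working estimate, and about half that proportion of treated mice, roughly 30–40%. Most positives should appear by weeks two to four and remain infected, with breakthrough infections reaching broadly similar virus levels to controls. Protected mice should stay negative throughout. Individual cohorts will scatter, but comparing the arms within cohorts should give a relative risk near 0.5.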